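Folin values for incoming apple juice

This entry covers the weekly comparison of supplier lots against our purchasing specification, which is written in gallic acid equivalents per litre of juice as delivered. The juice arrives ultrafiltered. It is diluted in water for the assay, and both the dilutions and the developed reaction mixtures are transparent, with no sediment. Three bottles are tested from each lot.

The usual first choice is to dilute, react and read directly, and here that is correct. The timing of clarification matters with cloudy extracts, where removing solids before the reaction can also remove reactive material. This juice is ultrafiltered and stays clear, so there are no particles to lose or to scatter light.

1. Dilute each sample into the calibration range. Prepare two dilutions, because their agreement checks that the response is proportional.
2. Set up gallic acid standards and a reagent blank alongside, so that all tubes share the same conditions.
3. Add Folin reagent and then carbonate, and incubate every tube equally long, because the colour develops with time.
4. Read at 760 nm without filtering, since a clear mixture gains nothing from it.
5. Calculate dilution factor × (blank-corrected absorbance − intercept) / slope, which gives the value to compare with the specification.
6. Report gallic acid equivalents and note any added ascorbate, because Folin reagent also responds to reductants other than phenolics.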